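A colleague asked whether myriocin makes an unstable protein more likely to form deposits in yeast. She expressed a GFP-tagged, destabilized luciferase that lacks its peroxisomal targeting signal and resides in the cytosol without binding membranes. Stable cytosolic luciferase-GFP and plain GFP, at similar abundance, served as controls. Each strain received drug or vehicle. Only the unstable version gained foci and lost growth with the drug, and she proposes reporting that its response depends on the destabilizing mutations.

The reporter lives in the cytosol and does not bind membranes, so her controls already share its location. Her comparison is the right one.

Myriocin experiments become misleading when an overexpressed protein is destined for the plasma membrane and its controls are soluble. Cells short of sphingolipids can mishandle even harmless anchored GFP, producing puncta and poor growth, and an inert control sent to that membrane is then essential. None of her constructs places that load on membrane trafficking. An anchored GFP would answer no question about this reporter.

She should proceed with the ordinary analysis. For each construct, she should divide growth with myriocin by growth with vehicle, then compare those ratios across independent transformants. She should tally the fraction of cells with foci separately, using identical imaging settings. Stable luciferase is the most informative comparison because it differs only by the mutations, while plain GFP shows that the dose is tolerated.

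If the difference holds across replicates, she can report the conclusion as proposed.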